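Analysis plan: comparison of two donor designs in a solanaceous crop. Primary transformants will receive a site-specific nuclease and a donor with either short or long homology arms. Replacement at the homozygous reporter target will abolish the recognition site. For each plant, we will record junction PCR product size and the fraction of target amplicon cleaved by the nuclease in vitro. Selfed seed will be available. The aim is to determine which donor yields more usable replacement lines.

The endpoint will be inherited replacement verified at both ends. A half-cleaved amplicon with a correct junction will not count as success. In I-SceI-cut barley with a homozygous artificial target sharing the donor's promoter, such plants usually fail: their junction can lie elsewhere or go uninherited. Cleavage-resistant plants transmit more often. Our crop may show the same pattern.

1. Digests will be scored as approximately 0, 50, 75 or 100% cut, against a fully cleaved parental control.
2. For each donor, junction-positive resistant plants will enter progeny testing first, followed by several half-cleaved plants. Resistant plants with oversized junctions will be tracked separately, since such bands do not exclude targeting.
3. Twelve selfed offspring per plant will be screened for loss of the original allele and an exclusively donor-derived target product. This detects a homozygote from a nonchimeric heterozygote with probability 1 − 0.75^12, or 97%.
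4. Junctions segregating independently of the target will count as failures. DNA blots and long-range PCR will assess both ends.

We will weight each class's success rate by its share of transformants and choose the donor on that confirmed yield.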